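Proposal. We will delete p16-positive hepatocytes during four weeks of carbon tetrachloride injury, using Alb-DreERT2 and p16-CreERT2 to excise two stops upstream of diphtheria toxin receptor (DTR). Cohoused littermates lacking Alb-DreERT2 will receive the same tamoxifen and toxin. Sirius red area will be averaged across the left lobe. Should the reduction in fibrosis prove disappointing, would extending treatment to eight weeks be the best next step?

Review. The fallback increases the pressure on a restraint that is assumed to be absolute. Suppression usually leaves some activity, which a strong or prolonged challenge can expose. Fibroblasts whose p53 is held down by large T protein still induce its target genes under sustained DNA damage, probably because inhibition is incomplete.

The restraint here is the one stop remaining in hepatocytes after Alb-DreERT2 acts. It probably allows slight DTR expression, and weeks of toxin can produce fibrosis without p16-CreERT2. The proposed controls are spared. A weak result could therefore be a real benefit partly cancelled by collateral injury, and eight weeks might cancel more.

I recommend changing the comparison first. If only one control is affordable, it should carry Alb-DreERT2 and the DTR allele and receive both tamoxifen and toxin. Before going beyond four weeks, run that genotype for the whole intended duration without carbon tetrachloride, with and without toxin, measuring serum ALT, cell death and collagen. Choose the shortest course that depletes the target, and change systems if background damage approaches the expected benefit.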